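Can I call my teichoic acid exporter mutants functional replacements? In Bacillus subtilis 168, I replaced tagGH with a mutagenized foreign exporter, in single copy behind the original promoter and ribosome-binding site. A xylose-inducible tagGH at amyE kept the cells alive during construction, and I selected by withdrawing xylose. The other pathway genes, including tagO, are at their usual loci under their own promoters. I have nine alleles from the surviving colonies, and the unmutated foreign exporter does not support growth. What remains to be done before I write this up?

You need the ordinary confirmation of selected alleles, and you can do it in the background you already have.

The result would be harder to interpret if you had driven the initiating enzyme from an inducible promoter. That can make survival easier, allowing weak exporters to pass and then fail at native expression. Even nearly normal polymer output from such a strain is poor reassurance, since output with an efficient exporter does not measure the burden on a weak one. Those hits need retesting with pathway entry under native control.

Your tagO already has its own promoter, and each candidate is a single copy at the normal exporter locus. Xylose controls only the spare exporter. Your mutants therefore faced native pathway expression and gene dosage during selection, and there is no reason to expect losses from a change of background.

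I would finish as follows.

1. Check that the survivors make wall teichoic acid, and discard any that do not. Shutting off pathway entry can let a cell escape without transporting anything.
2. Retransform each remaining allele into the clean parent with xylose present. This separates the allele from suppressors elsewhere in the chromosome.
3. Plate serial dilutions with and without xylose, including native tagGH and the unmutated foreign exporter as controls. Record colony size and divide the count without xylose by the count with it.
4. Delete the copy at amyE from those that pass, since a leaky promoter could be helping them, and confirm that they still grow and make polymer.
5. Compare polymer per cell mass and cell shape with wild type, so that you can say how complete each rescue is.

You can report alleles that clear these checks as supporting growth at native expression. Describe any with low yield or abnormal shape as partial replacements.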